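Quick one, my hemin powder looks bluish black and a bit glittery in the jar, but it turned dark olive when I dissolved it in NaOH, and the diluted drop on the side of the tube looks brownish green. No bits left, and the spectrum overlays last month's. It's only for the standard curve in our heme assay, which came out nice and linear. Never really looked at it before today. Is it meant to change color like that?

Yes, that's exactly how hemin should look. The crystals are bluish black and glittery because they absorb strongly and reflect light from their faces. In NaOH it dissolves to form alkaline hematin, which is dark olive when concentrated and brownish green when diluted or seen as a thin film.

With no particles left, a matching spectrum and a linear curve, you can use your results and carry on. Just make the stock fresh on the day and keep it out of the light, as alkaline solutions slowly change with storage.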